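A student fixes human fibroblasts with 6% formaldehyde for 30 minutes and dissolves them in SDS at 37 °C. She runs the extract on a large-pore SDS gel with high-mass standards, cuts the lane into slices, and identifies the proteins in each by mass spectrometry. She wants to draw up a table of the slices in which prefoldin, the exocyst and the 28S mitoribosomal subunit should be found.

**1. Can she fill in the table from assembled masses?**

She can do so only for complexes that were adequately crosslinked. In a gel, as on a column, SDS frees subunits that lack covalent links. Prefoldin and the exocyst are likely to migrate as large species. The 28S proteins, which reside in the mitochondrial matrix, will probably run at tens of kilodaltons, far below their megadalton assembly.

**2. How should she establish whether fixation worked?**

She needs a known complex from each compartment, since success in the cytosol does not establish success in the matrix. For every subunit, she should estimate the mass of its peak slice from the standards and divide by its monomer mass. Values near one across a complex point to dissociation. Sharing a slice is insufficient, because monomers of similar size migrate together.

**3. Would monomeric 28S proteins show that her cells fail to assemble the subunit?**

They would not. She should examine an unfixed extract on a native gradient. An intact particle there suggests too few crosslinks, and she should report the native result. This check also matters because the matrix pattern has little evidence behind it and its cause is unconfirmed.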